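Expressing a permanently active receptor is meant to reveal what its pathway does. Yet I read that activated Baboon, which raises a phosphorylation signal in cultured cells, lowers it in developing fly wings. It probably takes a shared partner from the native receptor that normally produces the signal.

Pooling peptides in an antibody assay disappoints too. With the total per well fixed, each addition leaves less room for the others, and weak responses can vanish, probably because antibodies can no longer grip two matching neighbours. In both cases, an apparent addition is paid for by something already there.

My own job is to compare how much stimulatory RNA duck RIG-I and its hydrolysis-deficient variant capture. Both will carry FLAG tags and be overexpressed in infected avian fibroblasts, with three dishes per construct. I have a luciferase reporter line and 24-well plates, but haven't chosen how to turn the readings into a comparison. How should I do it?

RIG-I is my scarce partner, or my well surface. Host RNA that the variant can't release could fill it at the expense of viral RNA. Blaming a low reading on extra bulk would then overstate viral capture. I can't omit host RNA as I would a poor peptide, so the analysis must distinguish addition from replacement.

Human RIG-I E373Q brings down threefold more RNA with essentially no activity, probably through such replacement. I can only suspect this in duck. I'll transfect equal masses, starting at 250 ng, subtract an irrelevant-protein background, and get relative activity per mass, A, from serially diluted wild-type RNA. With Y as the variant-to-wild-type yield per recovered protein, A × Y should approach one if capture is intact. If it falls far short, I'll quantify viral RNA in inputs and pulldowns to separate poorer capture from poorer infection.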